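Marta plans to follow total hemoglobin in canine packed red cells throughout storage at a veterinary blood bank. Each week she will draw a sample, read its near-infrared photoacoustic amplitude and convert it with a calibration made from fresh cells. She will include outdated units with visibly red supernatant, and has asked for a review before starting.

A hasty report could mistake broken cells for lost hemoglobin. In human suspensions, spun lysate lowers the reading roughly one for one, though spinning may remove hemoglobin. Canine units need their own check. Marta should mix fully freeze-thawed, unspun cells 30:70 with intact suspension, verify equal hemoglobin by an assay that lyses everything, and compare with unlysed cells under matched conditions in three preparations. A 30:70 saline dilution must clearly lower the signal. If only saline does, her calibration stands up to 30% lysis. If both do, she should measure hemoglobin with the lysing assay.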